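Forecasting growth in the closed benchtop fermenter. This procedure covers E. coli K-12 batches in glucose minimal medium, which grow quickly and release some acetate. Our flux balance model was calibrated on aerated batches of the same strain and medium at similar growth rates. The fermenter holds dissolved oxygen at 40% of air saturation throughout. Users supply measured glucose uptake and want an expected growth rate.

1. Keep the existing ATP maintenance, because these cells respire as the calibration cultures did. Replacement is needed when an aerobic fit is carried into anaerobic growth, where the total falls from about 70 mmol/gDW/h at fast growth to a nearly constant 20. At 40% dissolved oxygen, that does not apply.
2. Leave oxygen available, fix measured glucose uptake and maximize growth, since the calibration covers these conditions.
3. Compare the forecast with your growth curve, because maintenance findings vary among labs.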